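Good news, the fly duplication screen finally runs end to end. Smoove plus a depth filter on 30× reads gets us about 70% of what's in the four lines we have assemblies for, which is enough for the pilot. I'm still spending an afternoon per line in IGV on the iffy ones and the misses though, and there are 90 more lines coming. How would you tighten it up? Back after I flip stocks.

I'd use the four assembled lines to set automatic pass and fail rules, then stop reviewing line by line. Since 70% is enough for the pilot, I'd also stop chasing misses. Many are probably in repeats or transposable elements, where more time in IGV won't recover them.

Label the unfiltered calls in those four lines against the assemblies with Truvari, using --dup-to-ins because assembly callers often report tandem duplications as insertions. Add your existing IGV verdicts, then tune on three lines and test on the fourth, rotating through. Assuming the lines are inbred, I'd start by passing calls with duphold DHBFC of at least 1.5 and four or more supporting split reads or pairs. Fail those below 1.2 with weak support, and flag the rest. Lower the pass threshold to about 1.3 in heterozygous regions, and favor junction evidence below 500 bp, where depth is noisy.

Restrict the screen to the euchromatic arms and set aside calls that are mostly annotated repeat. If you sequenced males or mixed sexes, compare X-linked depth with its flanks or the rest of the X.

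For the 90, call each line, run smoove merge, genotype every line at the merged sites with -d, and paste the results. That rescues some weak calls and lets you judge each site once for the whole panel. Make Samplot images only for flagged sites that could change your conclusions, showing two carriers and a noncarrier, and save the verdicts. Include about 50 random passes to check precision.

Before launching, have a script sort the known misses into filtered out, never called despite raised depth, and no signal. The first group calls for looser thresholds, and a large second group would justify adding CNVpytor for events above a few kilobases. Report the third as the screen's limit. Then freeze the settings and run ten lines, checking for outliers in call count or insert size before releasing the rest.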